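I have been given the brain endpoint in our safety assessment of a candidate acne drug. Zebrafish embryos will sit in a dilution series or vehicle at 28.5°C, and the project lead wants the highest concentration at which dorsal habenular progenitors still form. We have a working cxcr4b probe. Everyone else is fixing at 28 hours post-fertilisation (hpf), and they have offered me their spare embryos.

Those spares could make a damaging dose look harmless. That early, the paired cxcr4b spots are mostly pineal projection neurons, while the habenular contribution is nothing or a few left-sided cells. The drug could eliminate the progenitors and leave both spots.

I therefore need my own dishes. I will fix at the 36 hpf stage, allowing for drug-induced delay, trace the pineal using HuC/D and nuclear staining, and assess only the flanking habenulae. Virtually every vehicle control must stain there. Another batch per dose will provide brn3a confirmation at 48 hpf.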